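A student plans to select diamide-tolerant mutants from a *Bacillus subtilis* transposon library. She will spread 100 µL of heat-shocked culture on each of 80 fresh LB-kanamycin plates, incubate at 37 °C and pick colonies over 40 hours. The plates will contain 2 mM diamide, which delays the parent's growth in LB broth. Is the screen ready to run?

The dose was established under one set of conditions and will be applied under another. Such a number silently carries the properties of its source, so it makes the new case seem more like the old one than it is. In sequencing avian reovirus, for instance, a culture-adapted control promises far more viral reads than field isolates deliver, possibly because it contains more virus.

Here the flattering reference is the broth culture. Its many cells probably consume the diamide together and then resume growth, whereas a lone cell on agar is continually resupplied by diffusion. The student should expect 80 empty plates, and might wrongly decide that her library holds no tolerant mutants.

The screen is not ready, because diamide prevents colony formation far below the dose that merely delays a broth culture. For a heat-shocked library, about 200 µM is selective, and the window is narrow: 100 µM admits poorly tolerant satellite colonies, while 400 µM gives nothing within 40 hours. She should first pilot fresh plates at 0, 50, 100, 200, 300 and 400 µM, with the screen's own heat shock, antibiotic and inoculum, and choose the dose giving discrete colonies without satellites at 40 hours.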